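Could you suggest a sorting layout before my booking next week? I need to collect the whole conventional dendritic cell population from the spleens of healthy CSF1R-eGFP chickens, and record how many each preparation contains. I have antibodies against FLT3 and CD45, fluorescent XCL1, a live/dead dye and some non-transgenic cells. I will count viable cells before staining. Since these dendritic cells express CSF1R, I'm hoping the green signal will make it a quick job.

Keep eGFP out of your sort decision. You would send about 20% of the cDCs to waste, because that many express little or no reporter despite having normal surface CSF1R.

Set the sorter to pass a wide leukocyte scatter region, single cells, live cells and then CD45-positive cells. Be strict about viability, as dead cells bind XCL1 nonspecifically.

From everything that passes, green or otherwise, collect the FLT3-high, XCL1-binding cluster. Prepare a fluorescence-minus-one tube to position the XCL1 line, and cut FLT3 just beneath the bright cluster to leave out weakly stained macrophage-like cells. Almost the whole cluster should bind XCL1.

Before collecting, view its eGFP against your non-transgenic cells. You should find a negative or dim minority. If you don't, check the parent gates and the acquisition threshold for an eGFP requirement.

Your number per preparation is (cDC events ÷ live singlet events) × viable cells recovered. Note each bird's eGFP split as a description only. The 20% is a rough guide from sparse evidence in young birds, and yours may differ.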